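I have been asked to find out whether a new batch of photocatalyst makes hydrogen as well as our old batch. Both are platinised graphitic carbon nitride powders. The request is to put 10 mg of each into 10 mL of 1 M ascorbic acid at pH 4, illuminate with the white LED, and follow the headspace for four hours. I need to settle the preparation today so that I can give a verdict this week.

Could this recipe make a good material look dead? It can when the catalyst has to assemble in the vial. I remember that a cationic distyrylanthracene iodide stays dissolved at 0.1 mM in this same donor and makes no detectable hydrogen until something aggregates it, with 25 mM sodium iodide doing the job. For a dye like that, I would compare salted and unsalted samples before passing judgement.

My samples, though, are carbon nitride. It is an insoluble semiconductor that already exists as its working solid, with the platinum deposited on it. Nothing has to assemble, so I have no reason to add iodide.

What I do need is even dispersion and equal illumination. I will weigh three portions of each batch, sonicate them for the same time, purge with nitrogen and stir at the same speed and lamp distance. A dark vial and a donor-only vial will provide the background. I will suspend the powders directly in the ascorbic acid as requested and judge the new batch by its steady hydrogen rate per gram relative to the old one.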